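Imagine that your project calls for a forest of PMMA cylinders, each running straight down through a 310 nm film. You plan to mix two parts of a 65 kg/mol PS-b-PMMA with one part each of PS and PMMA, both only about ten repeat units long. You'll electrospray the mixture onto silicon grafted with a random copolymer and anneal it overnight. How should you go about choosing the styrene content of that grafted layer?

Most of you would look up the neutral value, about 70% styrene, and stop there. But that number belongs to neat copolymer. In a thick sprayed blend like ours, on essentially that brush, the cylinders order beautifully and lie on their sides. Whether blending itself causes this is unsettled.

So let the published number choose only your first sample. Spray the actual mixture, anneal it, and measure orientation by GISAXS. Then break the wafer and inspect the edge by SEM. If the cylinders lie down, try another brush, and accept one only when they stand through all 310 nm.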